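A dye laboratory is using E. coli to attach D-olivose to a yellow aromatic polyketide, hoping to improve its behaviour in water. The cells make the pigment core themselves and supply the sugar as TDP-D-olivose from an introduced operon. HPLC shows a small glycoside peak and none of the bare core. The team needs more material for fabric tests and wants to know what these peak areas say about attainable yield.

Start with how a peak arises. Its area equals concentration multiplied by extraction recovery and detector response. A sugar can change both factors, so use separate standards and spiked cultures to obtain molar glycoside, G, and core, A.

Every core that accumulates is either glycosylated or free, making total output T = G + A. Conversion is G/T. If output fell thirtyfold and every remaining core received a sugar, conversion would still be 100%. Conversion is therefore blind to a collapse caused by adding the sugar pathway, and cannot justify working only on the synthase.

Seeing such a collapse takes an outside reference. Grow a matched strain without the sugar genes and call its molar core concentration B. Then:

R = (G + A)/B

G = B × R × conversion

The order of work follows from these factors.

1. If R is near one, little output has been lost, so work on B. If R is far below one, address sugar metabolism, regarding 1/R as approximate scope.

2. Olivose derives from TDP-4-keto-6-deoxy-D-glucose. Keep its suppliers, rmlA and rmlB, and disable the competing rmlC, wecDE and vioAB where they exist. This is potentially the largest gain, around an order of magnitude.

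3. Area tracks concentration only within the linear range. Add tenfold and hundredfold dilutions to the usual one, spanning 0.5 to 30 times the starting titre, or 100 times for combinations.

4. With the drains closed, test extra operon copies. Reducing copies in the unedited host may make matters worse.

5. Finally, raise B through whatever synthase improvements suit this enzyme system.

6. Test each change against its parent in three independent cultures, select on G, and recompute R.

These expectations come from desosamine macrolides, where the loss remains unexplained. They may not hold for an olivose pigment, so let the first deletion comparison decide further investment.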